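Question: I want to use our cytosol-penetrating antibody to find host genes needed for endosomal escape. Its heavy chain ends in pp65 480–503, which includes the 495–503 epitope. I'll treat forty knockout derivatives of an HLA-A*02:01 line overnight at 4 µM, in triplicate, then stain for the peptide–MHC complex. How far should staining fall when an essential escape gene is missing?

Best answer: You are using something measured on the outside of a cell as proof of a journey through it. Whenever material can join the signal without occupying the compartment of interest, that compartment gets too much credit. People who collect vesicles from infected cultures meet this when virus particles pellet alongside them, and viral RNA is mistaken for vesicle cargo.

Your unwanted contributor is fusion in the medium. It ends exactly at the epitope's C-terminal anchor, and such fusions can load surface MHC-I without entering. This can supply most of the staining, so even a complete escape block may produce only a small drop. You could discard the very genes you want.

Rebuild the reporter with pp65 480–516 before screening. Native residues after the epitope prevent outside loading and make presentation depend on cleavage in the cytosol. Don't economise on length: tails of one to six residues also abolish presentation after uptake, probably because the proteasome removes them poorly. You need at least seven, and 13–16 work best.

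In the parental line, check for signal after 18 hours at 37 °C and none after 3 hours at 4 °C. Then include an escape-deficient carrier on each plate, which should mark the level a complete block would reach.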